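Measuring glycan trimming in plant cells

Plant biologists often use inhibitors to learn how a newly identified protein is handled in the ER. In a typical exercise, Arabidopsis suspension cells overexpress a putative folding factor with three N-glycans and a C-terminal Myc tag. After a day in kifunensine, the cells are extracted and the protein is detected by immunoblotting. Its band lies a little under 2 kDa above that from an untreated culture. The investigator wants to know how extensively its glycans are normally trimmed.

A gel reports on the whole molecule, so the sugar contribution has to be isolated experimentally. Three glycans retaining four mannoses each gain about 1.9 kDa, but an uncleaved signal sequence of 20–40 residues adds a comparable 2–4 kDa. Agreement with the predicted mass therefore does not identify the cause.

Mammalian EDEM1 illustrates the difficulty. Following lengthy kifunensine exposure, it can migrate slowly even when stripped of N-glycans. A delay in its already slow signal cleavage is a plausible, unproven reason. Whether this extends beyond overexpressed EDEM1 at high doses is uncertain, so an unfamiliar protein needs its own test.

Begin by checking what is known about its signal cleavage. Efficient removal leaves mannose as the leading explanation. A C-terminal tag will reveal both precursor and mature forms.

The decisive step is to run denatured extracts from both cultures, each with and without PNGase F, on a single gel. Load the digests in adjoining lanes and verify complete deglycosylation. Plant glycans that acquire core α1,3-fucose in the Golgi resist this enzyme, although ER high-mannose glycans are susceptible.

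Next, measure the separation between treated and untreated bands in each pair. The undigested separation minus the digested separation approximates the glycan contribution. If digestion closes the gap, N-glycans explain it. Any remainder points to an additional cause.

To investigate a remainder, extract microsomes with 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes and ultracentrifuge them through a sucrose cushion. Released calreticulin and pelleted calnexin show that the separation worked. A retained signal anchor should increase the pelleted fraction of the protein after treatment. Because aggregates also sediment, assess solubility in 1% Triton X-100 separately.

Finally, examine the N-terminus by mass spectrometry. Without such direct evidence, state only that mannose cannot explain the entire shift and that signal retention is one candidate.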